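One measurement cannot separate molecules that happen to give the same value. A compact protein with six subunits, for example, can leave a sizing column at the volume predicted for four, because shape influences its passage. An expected structure then appears to be confirmed.

Similarly, a reverse transcriptase can jump to the intended second template or to another copy of its first. The products can be equally long, so a gel credits both to the intended jump, and sequencing is needed to apportion them.

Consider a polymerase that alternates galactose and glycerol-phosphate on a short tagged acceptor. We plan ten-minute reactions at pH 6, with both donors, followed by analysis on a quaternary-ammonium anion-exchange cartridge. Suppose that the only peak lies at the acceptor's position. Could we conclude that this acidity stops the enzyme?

We could not, because retention is the sole evidence, and coincident species inherit the expected label. Extended chains might be credited to acceptor as wrong jumps are credited to right ones, here understating activity.

On PA100 columns, galactose reduces retention and glycerol-phosphate increases it, so five repeats can nearly co-elute with acceptor. Whether this cartridge does likewise must be measured. Make short standards by alternating single transfers, removing enzyme between steps, and test them on both the cartridge and a 25% polyacrylamide gel. Once the gel resolves them, use it to score the pH 6 reactions, keeping ion exchange for single transfers and long products.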